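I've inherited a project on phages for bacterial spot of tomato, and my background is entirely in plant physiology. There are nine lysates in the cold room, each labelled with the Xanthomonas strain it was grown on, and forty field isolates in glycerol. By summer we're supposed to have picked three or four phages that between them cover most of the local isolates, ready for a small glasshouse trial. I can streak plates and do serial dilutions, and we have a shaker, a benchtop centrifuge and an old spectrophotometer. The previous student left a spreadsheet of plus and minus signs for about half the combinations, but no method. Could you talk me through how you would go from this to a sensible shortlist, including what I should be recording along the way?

I would redo the whole grid with spot tests, using the spreadsheet only as a cross-check. Streak each isolate to single colonies, then titre each lysate on its labelled host. Pick a single plaque through three rounds, regrow, filter at 0.22 micron and refrigerate, aiming for at least 10^8 plaque-forming units (PFU) per ml.

For each lawn, mix 100 microlitres of culture at OD600 about 0.5 into 4 ml of 0.6% nutrient agar at 45 to 48°C and pour over nutrient agar. Avoid sugary media, which make Xanthomonas slimy. Spot 5 microlitres of each phage plus a buffer control, and incubate at 28°C for one to two days. Include the original hosts every time.

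Retest positives with tenfold dilutions on three separate days, scoring plaques, zone only or no effect. Where plaques are countable, divide the titre by that on the original host to get efficiency of plating, counting 0.1 or above as good coverage. Record this alongside date, lysate batch, isolate origin, plaque clarity and a photograph.

Zone-only pairs are undetermined: the phage often is not multiplying, but sometimes multiplies without forming plaques. Where they affect your shortlist, shake growing cells with one phage per ten cells for 24 hours, titring cell-free samples on the original host before and after. A repeatable rise beyond counting error, absent from phage-only and bacteria-only controls, shows multiplication, though not necessarily useful killing.

Choose the broadest phage, then add whichever covers most remaining isolates, favouring clear plaques and some overlap. Check that the mixture suppresses regrowth in shaken broth for 48 hours, and have the finalists sequenced to exclude temperate phages. If gaps remain, enrich new phages from diseased leaves on the missed isolates.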